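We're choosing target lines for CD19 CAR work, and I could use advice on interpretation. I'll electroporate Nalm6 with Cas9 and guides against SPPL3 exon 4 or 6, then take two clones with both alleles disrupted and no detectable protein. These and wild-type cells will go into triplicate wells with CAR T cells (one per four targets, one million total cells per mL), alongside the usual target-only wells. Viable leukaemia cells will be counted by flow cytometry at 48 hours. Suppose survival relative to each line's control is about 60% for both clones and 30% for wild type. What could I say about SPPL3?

The important detail is that survival is expressed against each line's own target-only wells. A 48-hour count reflects division as well as death, and Nalm6 can double once or twice in that time, so with raw counts I would wonder whether the knockouts simply grew faster. Here, a faster-growing clone also builds a larger denominator, and its baseline growth largely cancels.

Could enough remain to explain your result? Faster growth can dilute a limited number of T cells, and crowding can hold back the control wells, so the correction is not perfect. But turning 30% survival into 60% requires the equivalent of a whole extra doubling that appears in the co-cultures and goes uncorrected by the controls. That would take a very large growth difference in both clones, and it would be evident in the target-only counts you are already collecting. Ordinary clonal variation in growth rate is much too small.

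You could therefore say that loss of SPPL3 makes Nalm6 cells more resistant to CD19 CAR T cell killing under these conditions. Relative survival doubles, or equivalently, net depletion falls from about 70% to 40%. The resistance is partial, since the T cells still remove a substantial share of the knockouts. Agreement between two clones with both alleles disrupted and no detectable protein supports attributing it to SPPL3, especially if they came from different guides, which makes a shared off-target edit unlikely.

A plausible explanation is that SPPL3 normally releases glycosyltransferases from the Golgi, so its loss increases glycosylation and could hinder recognition of CD19, although the killing assay itself does not identify the mechanism. For choosing targets, these clones would serve well as partially resistant lines, with wild-type Nalm6 as the sensitive comparator. Report the result with the 1:4 effector-to-target ratio and the 48-hour endpoint.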